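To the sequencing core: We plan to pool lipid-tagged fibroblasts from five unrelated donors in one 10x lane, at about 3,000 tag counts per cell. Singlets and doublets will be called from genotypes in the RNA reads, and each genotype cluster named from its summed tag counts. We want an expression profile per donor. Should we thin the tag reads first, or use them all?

Several tags read that deeply would often make us pause. When thousands of objects are each tested for an extra signal, occasional false positives can outnumber real mixtures. HTODemux and GMM-Demux can discard more singlets as doublets as depth rises, perhaps because faint contamination starts to pass for a second tag.

That requires tag counts to decide each droplet's fate, however, and in your design genotypes decide it. A stray tag can't turn one donor's cell into a doublet. The tags only name whole clusters, for which extra counts do no harm. Use all the reads, sum them within each cluster, and assign the dominant tag.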